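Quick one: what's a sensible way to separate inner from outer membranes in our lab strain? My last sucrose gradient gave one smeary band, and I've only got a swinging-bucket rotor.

Assuming it's E. coli or a close relative, I'd use a sucrose step gradient, and a swinging bucket is ideal provided it's an ultracentrifuge rotor. One smeary band usually means that the membranes mixed during lysis or stuck together, with overloading or too short a spin next in line.

Resuspend fresh, mid-log cells in cold 0.75 M sucrose and 10 mM Tris at pH 7.8. Add lysozyme to 0.1 mg/mL, then slowly add two volumes of 1.5 mM EDTA to make spheroplasts. Lyse with minimal sonication or one French press pass, and clear at 5,000 g for ten minutes. Pellet the membranes at 150,000 g for an hour and homogenise them thoroughly in 1 mL of 20% sucrose. Keep magnesium out, because it makes the membranes stick together.

In a 13 mL tube, layer 2 mL of 73% sucrose, 4 mL of 53% and your sample, then fill with 20%. Make these w/v in 10 mM Tris with 1 mM EDTA, and load only a few milligrams of protein. Spin at about 200,000 g for 16 to 18 hours at 4 °C with the brake off. The brownish inner membrane collects at the 20/53 interface and the whitish outer membrane at 53/73. Dilute each at least fourfold and pellet it again.

Check the fractions with NADH oxidase activity for the inner membrane and porins on a gel for the outer. If it still smears, halve the load and lyse more gently. Markers that separate within the smear mean you can just pool narrower fractions. Strains with altered LPS may do better on a continuous 30 to 55% w/w gradient.

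If you only need to know where a protein sits, treat the membranes with 0.5 to 1% sarkosyl for 30 minutes at room temperature and pellet the outer membrane at 100,000 g for an hour. It's quicker, but it dissolves the inner membrane and misassigns some proteins.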